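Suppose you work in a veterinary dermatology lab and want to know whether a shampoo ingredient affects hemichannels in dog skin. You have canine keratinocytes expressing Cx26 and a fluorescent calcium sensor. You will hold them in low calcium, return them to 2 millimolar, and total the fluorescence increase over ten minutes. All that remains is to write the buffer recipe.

Most people would cut calcium as far as possible to open more channels, but that can cost them most of their signal. In keratinocytes, the total depends largely on a slow wave after the first spike, possibly the cell amplifying the influx. Starting at 20 rather than 60 micromolar can abolish that wave. We cannot assume dog cells share this threshold, so try several levels around 60, each with and without a blocker. Look for a second peak two or three minutes in, and pick the level that preserves it and best separates your controls.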